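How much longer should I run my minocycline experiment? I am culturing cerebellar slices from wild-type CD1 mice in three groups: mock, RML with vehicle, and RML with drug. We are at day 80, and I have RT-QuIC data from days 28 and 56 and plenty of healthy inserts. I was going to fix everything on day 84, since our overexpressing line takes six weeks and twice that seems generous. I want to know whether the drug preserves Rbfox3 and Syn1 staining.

The detail that stands out is that your mice are wild-type. Their slices can take about as long to degenerate as the animals do. Expect prion load to plateau around day 77, but neuronal and synaptic loss to become detectable only from about day 140. Fixing everything on day 84 would probably leave you two to three months short of any damage for minocycline to prevent.

1. Take only a few slices on days 84 and 112. Save most for days 140 and 168, and declare day 168 your primary comparison now.

2. Secure supplies for the full 24 weeks, which good cultures can survive. At three 1 mL changes weekly, a whole run uses 72 mL of dosed medium per insert before overage, and you have about half still to go. Start a backup batch, since weaker cultures may die along the way.

3. Continue RT-QuIC on infected vehicle slices at each harvest. Once you have enough points, fit log10 seeding activity to y = M/(1 + exp(−k(t − h))), with time t, maximum M, rate constant k and midpoint h. Take h + ln(19)/k, when the curve reaches 95% of M, as your plateau. Check protease-resistant prion protein too, as it can diverge from seeding activity late on. Pencil in another nine to ten weeks for degeneration.

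4. Quantify Rbfox3 and Syn1 area in confocal projections of the granule layer, averaging three fields for each slice. Do not count on gliosis to warn you. Gfap may stay flat and Iba1 may rise only very late, possibly because culture itself activates glia.

5. Compare infected vehicle slices with mocks of the same age before looking at the drug. Similar values on days 84–112 are no reason to quit. If they still match at the end, the experiment cannot tell you whether minocycline protects.

These dates are approximate, rest on little data and apply only to CD1 cerebellum with RML. Use a shorter schedule next time only if your own controls show earlier loss.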